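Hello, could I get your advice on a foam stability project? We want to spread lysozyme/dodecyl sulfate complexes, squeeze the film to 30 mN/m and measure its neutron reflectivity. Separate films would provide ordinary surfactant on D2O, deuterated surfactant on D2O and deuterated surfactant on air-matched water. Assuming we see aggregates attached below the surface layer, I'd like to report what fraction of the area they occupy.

Make your first job finding out whether the three curves support the same fraction. They don't for spread films of hyperbranched polyethylene imine and dodecyl sulfate at 40 mN/m, where deuterated surfactant on D2O shows no resolvable patches and the other pair fits approximately 40%. That figure cannot be assumed for a protein, but a comparable mismatch would make your joint estimate misleading.

1. Compare a fit with one coverage against fits that unlink each curve in turn, with a lower bound of zero. Stay with one coverage if it does nearly as well.

2. Where unlinking clearly helps, see whether another credible protein distribution or proton exchange fraction repairs the linked fit. If so, stay linked.

3. If not, try unlinking that curve alone. Quote coverage from the remaining pair, and write "no structures resolved" for any zero.

4. Seek independent evidence before attributing anything to deuteration. Take time-averaged ellipsometry readings on replicate films of each composition at 30 mN/m, minus their bare liquids.

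Report a real difference only if those readings reproducibly shift as the fit predicts.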